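A category defined by shape collects everything that happens to have that shape. That is what I take from today's reading.

One case concerns bacteria attacked by viruses. Strains unable to build biofilm can still gather into clumps, possibly driven by polymers from burst cells. Software scores the dark masses as biofilm, flattering the mutants, so the result needs confirming with a stain or reporter for matrix.

The other concerns a bird parasite, Leucocytozoon. A blood vessel stuffed with its small stages can pass for one giant encapsulated stage, so giants are overcounted and blocked vessels missed. A muscle stain, together with the anatomy, helps reveal whose wall it is.

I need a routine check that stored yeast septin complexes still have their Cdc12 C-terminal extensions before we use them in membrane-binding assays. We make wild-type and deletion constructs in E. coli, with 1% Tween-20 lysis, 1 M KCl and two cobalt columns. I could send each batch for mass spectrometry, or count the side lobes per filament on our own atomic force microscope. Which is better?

Counting lobes would make me the software, accepting any lump as the thing I want. My stuffed vessel could be a blob of bacterial lipid. Septins seem able to hold it through our entire procedure, in regularly spaced clusters, though nobody should treat imaging as chemical proof. A smooth deletion control would falsely reassure me, because it loses both the extension and any load. I might then discard an intact batch for carrying little lipid, and favor the most contaminated one.

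I'll choose mass spectrometry, and ask for two measurements. Subunit masses will tell me whether the extension is there. A chloroform and methanol extract of each construct, run against a buffer blank, will test for phosphatidylethanolamine, phosphatidylglycerol, cardiolipin and Tween. I'll also measure phosphorus in the washed organic phase, away from bound nucleotide. Before any binding comparison, I want phospholipid per complex to be low and similar between constructs, ideally below the number of binding sites.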